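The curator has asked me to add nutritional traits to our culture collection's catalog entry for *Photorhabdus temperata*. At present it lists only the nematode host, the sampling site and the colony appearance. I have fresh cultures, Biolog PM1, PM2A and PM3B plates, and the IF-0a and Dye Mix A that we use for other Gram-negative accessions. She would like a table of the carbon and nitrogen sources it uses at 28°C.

My first decision is the fluid. IF-0a reportedly suppresses *Photorhabdus* growth and respiration, so our routine could put false negatives in the catalog. The evidence is thin and concerns two other species, whose tested strains also couldn't use inorganic nitrogen. I need to check this one.

I'll make ammonium-free M9 at pH 6.8 from 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂. Then I'll run it beside IF-0a with identical dye, cell density, mannose and Casamino Acids. Paler IF-0a wells would implicate the fluid, which varying supplements alone could never establish.

If M9 performs well, I'll use it with 1× dye, adding 0.05% Casamino Acids for carbon plates or 20 mM D-mannose for PM3B. I'll suspend 48-hour LB colonies to 85% transmittance, dilute 1:100 and load 100 µL per well. Triplicate plates will be read every 15 minutes for 48 hours. Only substrates consistently above the negative control will be listed, and I'll label them as supporting respiration.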